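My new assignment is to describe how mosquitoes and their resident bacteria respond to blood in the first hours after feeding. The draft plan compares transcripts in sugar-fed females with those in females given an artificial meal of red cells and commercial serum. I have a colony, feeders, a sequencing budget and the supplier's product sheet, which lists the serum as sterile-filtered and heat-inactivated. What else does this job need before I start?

The words "heat-inactivated" on that sheet mean that my meal has already received a treatment. Heating disables components that can act in the gut for hours, so real host and symbiont responses could go missing, however well my replicates agree. I will obtain unheated serum, split each donor's supply, and heat half at 56°C for 30 minutes. Both portions get mixed 1:1 with the same washed cells and fed alongside sugar. Claims about blood will rest on unheated versus sugar. Since effects may vary among colonies, unheated versus heated will measure ours.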